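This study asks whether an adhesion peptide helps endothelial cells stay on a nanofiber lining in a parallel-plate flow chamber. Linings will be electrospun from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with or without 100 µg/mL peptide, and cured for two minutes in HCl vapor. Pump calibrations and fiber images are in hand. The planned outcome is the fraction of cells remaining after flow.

The primary comparison will include only linings whose first liquid after curing was 1 M NaOH. Curing leaves the peptide unsecured, so rinsing or priming first with water or medium would drain it away, and we would effectively compare plain PVA with itself.

Both groups will go from dry vacuum storage into the corrosive base for 12 hours at room temperature. They will then receive medium washes until the pH matches fresh medium, 12 hours of ultraviolet light, and 6 hours in medium at 37 °C.

For each lining, we will divide the cell count after flow by the count before flow. The effect will be the peptide group's mean fraction minus that of the peptide-free group, with spinning batches as replicates. Treating both groups accounts for adhesion changes caused by alkali itself. Static attachment will not count as evidence, because most cells stick weakly to plain PVA.

Retention under prolonged perfusion is unestablished. We will therefore measure fluorescent peptide in linings and effluent, using pH-matched standards and a dye-only alkali control.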